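The cystine transporter SLC7A11 reaches the cell surface only with a companion protein, SLC3A2, which other transporters also use. Cells engineered to make SLC7A11 tend to take up less cystine than cells naturally containing the same amount, probably because there are too few companions to go round.

In cell-free translation, transfer RNAs vie to read each codon. Mix natural ones with laboratory transcripts, and the natural ones can capture codons assigned to the transcripts, probably helped by their chemical modifications. In either system, what a component achieves depends on who else is claiming what it needs.

**Exercise**

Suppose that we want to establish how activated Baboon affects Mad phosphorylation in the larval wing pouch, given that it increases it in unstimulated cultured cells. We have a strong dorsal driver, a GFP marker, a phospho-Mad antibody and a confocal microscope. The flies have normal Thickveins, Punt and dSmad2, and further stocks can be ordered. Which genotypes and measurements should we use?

**Solution**

Punt corresponds to the companion protein, because both Baboon and Thickveins require this type II receptor. Abundant Baboon resembles the dominant transfer RNA, and Thickveins the reader that loses its place. Here, though, both rivals can make the same product, so a single average would confuse one's loss with the other's gain and could hide Baboon's ability to phosphorylate Mad.

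Treat the stain as two terms. The endogenous term falls, probably because Baboon sequesters Punt. The direct term is known to stay small while dSmad2, Baboon's preferred substrate, is present. Expect a total below normal, despite the rise in culture.

Map the driver with GFP, look for loss where phospho-Mad is normally high and gain where it is low, and use the ventral pouch to verify staining. Include Thickveins knockdown as a reference for loss. Expose direct output by depleting dSmad2 with and without Baboon. Finally, test titration by comparing driver alone, Baboon, Punt and both together. Signal throughout the domain with both, but no ectopic signal with Punt alone, supports a shortage of Punt, although enhanced Baboon activity remains possible.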